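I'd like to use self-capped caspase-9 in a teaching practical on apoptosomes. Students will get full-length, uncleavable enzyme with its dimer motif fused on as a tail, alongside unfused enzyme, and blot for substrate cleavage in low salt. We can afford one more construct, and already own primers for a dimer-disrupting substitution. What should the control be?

Those primers would give you something impaired that you'd be treating as absent, and leftovers can matter greatly in a responsive system. Software set to erase vowel variation from a speaker's headphones still passes much of it, probably through tracking errors, so hearing can wrongly seem irrelevant.

Your leftover would be affinity, probably magnified by holding the motif next to an intact site. In your conditions the point-mutant tail inhibits completely, and students would conclude that any tail ruins the enzyme.

Spend the construct on a scramble. Don't count on this form's stronger dimerization to evict a mutant tail, as it may strengthen capping too. Retain the residues and linker, but move the key contacts out of register. Before class, confirm in the practical's own assay that the scramble matches an equal concentration of unfused enzyme.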